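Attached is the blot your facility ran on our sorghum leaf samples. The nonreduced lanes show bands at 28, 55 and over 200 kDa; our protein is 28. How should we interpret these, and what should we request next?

I can't see the blot in this message, so I'm going by the sizes you give. The likeliest reading is monomer at 28 kDa and aggregates or larger oligomers above 200 kDa. The 55 kDa band could be a disulfide-linked dimer, but first rule out the Rubisco large subunit, which runs there and is abundant enough, even in sorghum, to bind antibodies nonspecifically.

If the blot includes reduced lanes, compare those first. Upper bands that disappear as the monomer strengthens support disulfide linkage. A 55 kDa band that matches the Rubisco band on the Ponceau in position and shape should be treated as background for now, even if it vanishes on reduction, because some antibodies give more Rubisco signal without reductant. A smear near the well suggests aggregation, whereas a sharp, reducible band above 200 kDa is more consistent with a defined complex. Even reducible bands may have formed during extraction unless free thiols were blocked.

For the next run, request fresh tissue ground in 10% TCA and dissolved in SDS buffer containing 20 to 50 mM NEM, alongside the original preparation. Ask for each with and without 100 mM DTT, heated at 70 °C for ten minutes, at 10 to 20 µg per lane on a 4 to 20% gradient gel. Empty lanes should separate the reduced and nonreduced sets, since reductant spreads. Also request the Ponceau image, unsaturated exposures and a secondary-only strip. A knockout or knockdown is the best specificity control, with preimmune serum or antigen competition as weaker alternatives. Have these controls run nonreduced, and if you have no mutant, ask whether the 55 kDa band survives Rubisco depletion.

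For that run, send three biological replicates, frozen immediately in liquid nitrogen at the same time of day, since leaf redox state changes quickly with light.

Bands that vanish with TCA and NEM were probably extraction artifacts. Those that survive, collapse with DTT and depend on your protein probably existed in the leaf. At that point, request immunoprecipitation and mass spectrometry to help distinguish a homodimer from a similarly sized partner.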